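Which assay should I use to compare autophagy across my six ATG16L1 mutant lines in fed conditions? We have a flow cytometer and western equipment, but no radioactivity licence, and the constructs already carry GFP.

I'd use the HaloTag-LC3B processing assay. Lysosomes digest the reporter but leave a stable, ligand-bound Halo fragment, so even low fed flux accumulates into a measurable band, and your GFP doesn't interfere.

1. Stably express Halo-LC3B in all six lines, a wild-type rescue and the knockout. Sort for matched GFP and Halo levels if you can.
2. Pulse with 100 nM TMR Halo ligand for 20 minutes, wash twice and chase in complete medium. Pilot 0, 6 and 24 hours, keeping cells subconfluent and feeding times identical.
3. Include wild type with 250 nM Torin1 for four hours, with and without 100 nM bafilomycin, as controls.
4. Blot for Halo or image the gel's TMR fluorescence. Divide free Halo, at about 33 kDa, by free plus full-length signal, across three independent experiments.

If your cytometer has 405 and 561 nm lasers, cytosolic mKeima is a good alternative for higher throughput. It measures bulk autophagy and lets you gate on matched GFP, but needs live cells.

If you can't make new lines, blot endogenous LC3-II with and without 100 nM bafilomycin for two to four hours, alongside p62. That catches large defects but can miss partial ones. Skip GFP-RFP-LC3 and green autophagy dyes, which clash with your constructs.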